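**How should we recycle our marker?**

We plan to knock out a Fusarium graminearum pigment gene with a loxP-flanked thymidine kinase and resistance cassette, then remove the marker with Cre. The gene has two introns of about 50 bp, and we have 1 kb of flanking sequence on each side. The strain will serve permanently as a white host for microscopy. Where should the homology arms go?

**Best answer**

Leftover sequence near compact processing signals matters when a gene must work afterwards. A loxP scar in a short intron can impair function, probably through splicing, even with the signals preserved. Reversible designs therefore favour a site just upstream of the start codon, which can silence equally well and recover better. Findings vary among labs, so those designs need their recovery checked.

Your host is meant to stay white, so there is no function to recover. Make an ordinary deletion, with arms on either side of the coding region and directly repeated loxP sites. Purify a targeted transformant, apply Cre, select on fluorodeoxyuridine, and confirm marker loss by PCR.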